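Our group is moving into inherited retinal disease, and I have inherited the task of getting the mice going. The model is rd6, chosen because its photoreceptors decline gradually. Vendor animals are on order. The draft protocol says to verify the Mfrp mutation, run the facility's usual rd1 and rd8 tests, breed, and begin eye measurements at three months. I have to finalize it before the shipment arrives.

I should add a dedicated Pde6b rd10 test for every founder and bring the first OCT forward to four and six weeks.

The test is its own exon 13 amplicon, Sanger sequenced at c.1678C>T. Reading the coding strand, I accept C only and reject both C/T carriers and T-only homozygotes. Breeders must also be rd6 homozygous and clear of rd1 and rd8. Their DNA goes in the freezer, and each future shipment faces the same four tests.

The draft falls short because the rd1 test looks at exon 7, a different part of the same gene. Vendor-derived rd6 mice can pass it while carrying rd10. Two such parents average one-quarter homozygous young, whose outer nuclear layer is gone on OCT by six weeks. Starting at three months, we could mistake that for severe rd6 after already expanding the line.

Early imaging also covers mutations I haven't thought of. If some littermates show detachment or drastic thinning, I pause that pairing and investigate. I will keep looking in later generations, because recessives hide until carriers meet. With evidence from only one colony, I can't assume the vendor is at fault, but the extra PCR is cheap.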